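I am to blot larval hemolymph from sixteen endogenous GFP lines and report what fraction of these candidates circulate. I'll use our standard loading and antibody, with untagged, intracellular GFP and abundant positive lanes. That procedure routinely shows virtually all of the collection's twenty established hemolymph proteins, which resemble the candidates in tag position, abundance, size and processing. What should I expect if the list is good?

I'll be reading a tally of bands as a tally of true entries. That misleads whenever a test silently drops many real cases, because the list takes the blame. Hemolymph GFP blots can drop half or more, probably through tag interference, cleavage or background, and a lone strong positive would never warn me. Ordinarily I would need a panel of known circulating proteins to learn the miss rate.

But those twenty proteins already tell me. They match my candidates, go through the same procedure and nearly all appear, so sensitivity under these conditions is high.

A good list should therefore give bands in most of the sixteen lanes, and a mere handful would be real evidence against it. I'll run the three planned controls and report the fraction confirmed as usual.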